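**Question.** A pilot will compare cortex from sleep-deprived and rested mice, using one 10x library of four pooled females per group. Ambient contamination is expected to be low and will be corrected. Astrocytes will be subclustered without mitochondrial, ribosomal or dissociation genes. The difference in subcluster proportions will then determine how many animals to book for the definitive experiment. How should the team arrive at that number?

**Model answer.** The calculation rests on an effect size taken from two unreplicated preparations. A difference measured in that way contains the treatment effect plus whatever else distinguished the preparations. If the categories being counted are also learned from those data, a small technical difference can become an almost complete separation.

In this pilot, a few library-specific genes could gather the sleep-deprived astrocytes into their own subcluster. The effect would look enormous, the power calculation would call for too few mice, and the definitive experiment could miss a real but modest change.

The subclusters must therefore be checked before any number is calculated. Low contamination offers no guarantee, because Cmss1 and Cdk8 can be higher throughout one mouse library even after ambient correction. This is an observed pattern with an unconfirmed cause, but it justifies listing them with Gm42418 and Malat1 for removal from the variable features.

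The team should also compare libraries within every major cell type, flag consistent shifts beyond twofold, and exclude those that form no coherent program. A widespread stress hormone response could be real and should stay. After reclustering, only states that persist with coherent markers should inform the effect size. Since two pools can't estimate variation between mice, the team should obtain that from independent replicate libraries before fixing the booking.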